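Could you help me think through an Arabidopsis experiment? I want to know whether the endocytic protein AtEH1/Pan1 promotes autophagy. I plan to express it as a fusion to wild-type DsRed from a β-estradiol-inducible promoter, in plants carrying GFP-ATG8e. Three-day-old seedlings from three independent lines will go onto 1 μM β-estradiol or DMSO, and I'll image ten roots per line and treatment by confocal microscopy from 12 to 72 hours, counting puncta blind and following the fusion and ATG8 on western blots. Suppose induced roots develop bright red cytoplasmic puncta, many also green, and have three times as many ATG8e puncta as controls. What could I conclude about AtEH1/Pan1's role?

Let's start with what each ingredient does besides its job. Estradiol at 1 μM and matched DMSO should do little. Long spells under a coverslip can induce autophagy, but if we mount roots fresh, that won't give a threefold difference.

The tag is another matter. Wild-type DsRed is an obligate tetramer that tends to aggregate, and we're attaching it to an overexpressed scaffold with several interaction sites. That can crosslink AtEH1 into clumps, which may recruit ATG8 as cargo for disposal. This could supply our whole effect, and DMSO controls, lacking the fusion, can't reveal it.

DsRed also matures slowly and forms a green-emitting species that appears in the GFP channel, even with sequential scanning. So some of our "ATG8e puncta" may contain no ATG8e. Blots could show increased autophagy, but clearing aggregates would produce that too.

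We therefore couldn't conclude that AtEH1 promotes autophagy, because tag-driven clusters could readily give this picture. Let's switch to a monomeric tag at near-native levels, check that it complements AtEH1 loss, and compare it with untagged AtEH1 and tag alone, also imaging the fusion without GFP-ATG8e. Then we can measure flux by free GFP release and concanamycin A treatment, and ask whether AtEH1 knockdown lowers it.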